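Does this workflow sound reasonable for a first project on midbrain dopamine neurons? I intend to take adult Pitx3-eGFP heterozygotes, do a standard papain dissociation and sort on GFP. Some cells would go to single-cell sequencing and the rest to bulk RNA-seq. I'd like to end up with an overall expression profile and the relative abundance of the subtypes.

Best answer: What stands out is that Pitx3-eGFP is your sole definition of a dopamine neuron. It catches virtually all of them in the midbrain, but also marks TH-negative cells, even in intact tissue. With your preparation, over half the sequenced cells can be low in Dat (Slc6a3), and about half of those lack Th and dopamine machinery. Roughly one pooled cell in four could be non-dopaminergic, although the effect on a bulk profile isn't established.

Abundance is a separate problem, as tissue estimates for Dat-low cells are nearer one in ten. The leading explanation, still unproven, is that Dat-high neurons tolerate isolation poorly. Undercounting in tissue may play a part too.

Here is what I would do.

1. Decide whether you want all dopamine neurons or just the classical Dat-high ones. The narrower choice leaves out real Th-positive subtypes.
2. Identify single-cell clusters by Slc6a3, Nxph4, Gad2 and Th, then pool only those with Th expression. This is a practical option with no demonstrated edge over others, and it won't fix proportions.
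3. Measure abundance in mice of the same age. One option is in situ sequencing of subtype markers on 10 μm sections at four coronal midbrain levels. Say how many cells were excluded or left unassigned.
4. Ahead of bulk sequencing, apply the same Th and Slc6a3 mRNA stain to sorted cells and matched sections. Count everything containing GFP protein, even cells negative for both probes.
5. If Th-negative sorted cells are scarce, proceed and give the purity. If not, try sorting for GFP plus a Dat-Cre-driven red reporter. This isn't a validated combination, so check its purity too.
6. Compare Dat-low shares between the stains. A big excess after sorting implicates isolation, but cannot separate fragility, dissection, gating and transcript loss. Similar shares suggest assay differences, in which case favour these direct counts.

Keep your GFP-only gate for discovering subtypes, without inferring abundance or absence from it. Confirm identity before you pool, and do your counting in tissue.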